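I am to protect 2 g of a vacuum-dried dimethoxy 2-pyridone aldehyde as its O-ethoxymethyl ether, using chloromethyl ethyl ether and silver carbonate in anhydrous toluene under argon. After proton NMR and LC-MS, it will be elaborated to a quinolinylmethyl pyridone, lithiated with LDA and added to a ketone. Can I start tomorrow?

Hydrolysis of the chloride is the obvious fear, but substrate and solvent are dry. What bothers me is that we are choosing between two reactive atoms by a rule learned on other electrophiles. A preference needn't survive a change in how the bond forms.

The silver rule comes from ordinary alkyl halides, whereas my reagent has oxocarbenium character, which is probably why it can give only N-alkylation on this ring. I would see the right mass and a plausible singlet near 5.7 ppm, and carry on. Steps later, LDA would give the usual wine-purple colour and no adduct.

So I'll omit silver and avoid less polar solvents, which also favour nitrogen. A trial portion goes into dry DMF at 0.3 M with 2 equivalents of diisopropylethylamine, then 3 of the chloromethyl ether (a volatile carcinogen), for 3 hours at room temperature. Precedent is thin, but I expect about 4:1 O:N. After separation on silica, I'll advance only the isomer whose acetal carbon lies near 91 ppm, since 71–78 ppm points to nitrogen.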